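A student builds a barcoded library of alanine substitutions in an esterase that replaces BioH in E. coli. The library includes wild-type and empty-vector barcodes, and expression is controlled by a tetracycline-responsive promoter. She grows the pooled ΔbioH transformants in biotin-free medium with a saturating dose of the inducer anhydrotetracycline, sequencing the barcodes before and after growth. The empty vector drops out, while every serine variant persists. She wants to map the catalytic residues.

**1. Do these counts exclude a serine nucleophile?**

No. Barcode abundance reports growth, and growth stops improving once a cell has its few hundred biotin molecules. A heavily expressed variant with very little activity may reach that threshold, even without its nucleophile.

**2. How should she repeat the selection?**

She should wash the pool and split it among uninduced and induced biotin-free cultures, each with 0.1 U/mL avidin, and a biotin-fed control without avidin. The uninduced culture decides, provided wild-type cells grow well and the empty vector drops out. If the wild type needs inducer, she should titrate from zero and select at the lowest adequate dose.

**3. What would it mean if one serine variant persisted without biotin only when induced?**

It would be severely impaired and a strong candidate for loss of the nucleophile. Such rescue is not known to be general, so variants lost under both conditions remain candidates too. Because an unstable protein could behave either way, she should purify each candidate and compare it with the wild type over a range of concentrations.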